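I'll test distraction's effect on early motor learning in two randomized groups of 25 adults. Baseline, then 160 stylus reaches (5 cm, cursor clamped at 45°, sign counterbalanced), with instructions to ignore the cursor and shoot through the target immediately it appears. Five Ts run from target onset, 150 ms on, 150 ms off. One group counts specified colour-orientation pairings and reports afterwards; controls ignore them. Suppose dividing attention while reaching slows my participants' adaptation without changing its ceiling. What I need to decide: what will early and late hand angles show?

The obvious expectation is that the counting group will lag early and catch up late. Both groups should drift away from the clamped cursor without intending to, so after subtracting baseline and flipping signs to align the two clamp directions, hand angle should rise from zero and level off. A slower rate with the same ceiling gives two curves that separate and then rejoin.

This could fail if the counters watched the letters first and reached afterwards, because attention would then be free during the movement and its feedback. The timing makes that unlikely. Five Ts at 300 ms each occupy about 1.5 seconds, with the last disappearing at 1.35 seconds. A prompt reach starts roughly 300 to 500 ms after target onset, and a 5 cm shooting movement takes roughly another 150 to 300 ms. The movement and cursor feedback therefore fall around the second or third letter, with more still to come. Even if counting added a couple of hundred milliseconds, the reach would finish within the stream. To escape it, participants would have to wait about an extra second on most trials, against the instruction to move immediately, and such a delay would be obvious in the stylus reaction times. Controls see the same letters, so the visual stimulation is matched.

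The straightforward prediction holds. Early hand angles, over roughly the first few dozen reaches, should be smaller in the counting group than in controls. The gap should then narrow, and late angles should be similar, at roughly 15 to 25°, since 160 reaches is ordinarily enough to approach the plateau. I will use the early window to measure the slowing and the final block to compare ceilings, expecting a group difference in the first and little or none in the second.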